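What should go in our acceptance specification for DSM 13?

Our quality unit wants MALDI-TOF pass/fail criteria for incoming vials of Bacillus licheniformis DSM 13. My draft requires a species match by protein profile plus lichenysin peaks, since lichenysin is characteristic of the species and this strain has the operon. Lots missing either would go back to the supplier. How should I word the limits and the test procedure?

Delete the lichenysin requirement. Authentic DSM 13 shows no lichenysin by MALDI-TOF, operon notwithstanding, so your draft would reject correct material. Peaks seen in other B. licheniformis strains cannot define a specification for this one.

I would write the procedure as follows.

1. Establish species identity by protein fingerprinting, using your system's validated threshold. Check the strain designation against the supplier's certificate, since a species match does not identify a strain.
2. If you want a small-molecule profile as well, derive it from repeated cultures of an authenticated DSM 13 stock. Require only peaks that this stock gives reproducibly.
3. For that profile, grow the incoming lot together with a chemically confirmed lichenysin producer, in separate flasks at 30°C. Specify either Landy or tryptic soy medium and keep to it.
4. Withdraw samples from each flask at 24 and 72 hours. Test both pellet and supernatant, as a producer shows lichenysin in each.
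5. Extract one loop of pellet with 50 μl of 50% acetonitrile containing 0.1% trifluoroacetic acid. Allow 15 minutes of vortexing, then clear by centrifugation.
6. Analyse each fraction using cyano-hydroxycinnamic acid matrix, positive reflector mode and a window of m/z 400–3500. Support any compound name with fragmentation. Supernatant signals at m/z 883.4, 905.4 and 921.4 point to bacillibactin and are no evidence of lichenysin.
7. Treat the lichenysin result as valid only when the producer shows its peaks. If it does not, investigate and repeat the run without failing the lot.
8. Where a valid run shows no lichenysin in the incoming culture, log "not detected under these conditions", which is the expected result for DSM 13.

Accept lots whose protein fingerprint and documentation are correct and which match any profile you established in step 2. Move "lichenysin peaks present" to the system suitability section, and apply it to the producer alone.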